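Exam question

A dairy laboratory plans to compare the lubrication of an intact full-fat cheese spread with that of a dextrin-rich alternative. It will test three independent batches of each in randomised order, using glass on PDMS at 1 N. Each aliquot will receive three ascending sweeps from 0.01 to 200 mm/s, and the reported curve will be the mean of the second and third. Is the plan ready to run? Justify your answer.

Model answer

An unrepresentative batch is the usual objection, but three independent batches of each spread address it.

The weakness is that the reported measurements follow an earlier one on the same specimen. Discarding an initial run is sensible when only the apparatus is settling. When the run also transforms the specimen, it throws away the best record of the original material, however well the later runs agree.

Here, sliding probably joins fat droplets into a film that stays on the surfaces. Later sweeps tend to show a lower boundary friction peak, with full-fat spreads changing more than dextrin-rich ones. The laboratory would therefore probably understate the full-fat spread's friction and distort the comparison, even if the ranking survived.

The plan needs revising so that each representative Stribeck curve is the mean of first sweeps from fresh aliquots. Handling and resting time should be constant, with no running-in after loading. Friction should be averaged at each speed separately for each sweep number, with standard deviations across batches. Individual first sweeps should be inspected before smoothing, since a local dip, possibly near 0.3–0.5 mm/s, may mark the onset of breakdown.

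The second and third sweeps should be shown separately as evidence of shear stability. No general correction is established, so the laboratory should measure each aliquot's fractional fall in peak friction, (μ₁ − μ₃)/μ₁.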